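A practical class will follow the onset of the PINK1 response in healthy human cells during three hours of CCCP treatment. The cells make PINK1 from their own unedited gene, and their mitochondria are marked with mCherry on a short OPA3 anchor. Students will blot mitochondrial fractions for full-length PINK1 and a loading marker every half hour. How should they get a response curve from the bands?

Each band scales with PINK1 per mitochondrion multiplied by the amount loaded, so dividing by the marker gives abundance, R. Abundance can mislead when PINK1 itself is retargeted with an OPA3 anchor, an effect on which labs differ. Here the anchor carries only mCherry. Native PINK1 accumulates at the TOM import complex upon depolarization and activates there, so its buildup marks the response as usual. Subtracting the baseline and scaling to the endpoint gives [R(t) − R(0)] / [R(3 h) − R(0)]. Have the students plot that against time.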